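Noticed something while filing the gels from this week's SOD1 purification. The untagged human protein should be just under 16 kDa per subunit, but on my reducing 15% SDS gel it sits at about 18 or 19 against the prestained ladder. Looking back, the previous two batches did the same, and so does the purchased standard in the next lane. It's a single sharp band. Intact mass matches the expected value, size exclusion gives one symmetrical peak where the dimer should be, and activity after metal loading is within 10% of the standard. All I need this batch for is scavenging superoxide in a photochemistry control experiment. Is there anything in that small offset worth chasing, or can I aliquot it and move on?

Aliquot it and move on. Human SOD1 commonly runs at around 18 to 20 kDa on reducing SDS gels. Mobility depends on how a protein binds SDS as well as on its mass, and prestained ladders are only approximate. Your purchased standard runs in the same place, the intact mass confirms the identity, and the size exclusion and activity show that you have a working dimer.

Snap-freeze single-use aliquots, ideally at 1 mg/mL or more, and keep them at −80 °C. Label them with units per mL, and note the apparent size in the batch record so that the next person doesn't wonder about it.

For the photochemistry, 50 to 100 U/mL is a reasonable starting point. SOD converts superoxide to hydrogen peroxide and oxygen, so include a sample with catalase as well if peroxide could affect your readout.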